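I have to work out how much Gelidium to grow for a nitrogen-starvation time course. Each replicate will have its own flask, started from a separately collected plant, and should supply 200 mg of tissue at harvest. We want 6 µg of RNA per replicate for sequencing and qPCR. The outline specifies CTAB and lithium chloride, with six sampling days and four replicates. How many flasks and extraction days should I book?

Pseudoreplication is the obvious objection to a design like this, but separate plants in separate flasks dispose of it. My sums depend more on an inherited recovery step, of the laborious kind that people adopt whenever a sample is full of something awkward. If that material would not actually have spoiled a fast method, the labour merely gives an unstable product more chances to disappear. Everything upstream then gets enlarged to feed the loss.

Here the awkward material is agar. With CTAB I can expect a couple of micrograms per flask at best, so I would be pooling three or more flasks for each replicate. Twenty-four flasks would become at least seventy-two, or I would have to drop sampling days. Yet CTAB's strength is mainly with brown seaweeds, which are loaded with phenolics. In agar-producing reds, prompt inactivation of RNases is probably the greater need.

I will therefore change the extraction before sizing the experiment. Guanidine lysis followed by a silica column recovers around four or more times as much from these algae, and generally keeps it more intact. At about 10 µg per 200 mg, one flask would cover one replicate. That estimate comes from few species, and starvation may lower it, so I will first extract fed and starved powder in triplicate, including DNase treatment. If both give 6 µg with a 28S/18S ratio of at least 1.0, I will book twenty-four flasks, a few spares and two days of column preps.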